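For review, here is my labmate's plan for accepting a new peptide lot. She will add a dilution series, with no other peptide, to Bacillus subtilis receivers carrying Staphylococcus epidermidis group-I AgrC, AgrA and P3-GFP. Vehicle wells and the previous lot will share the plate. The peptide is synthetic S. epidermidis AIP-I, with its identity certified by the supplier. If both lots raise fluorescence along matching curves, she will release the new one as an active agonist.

Compare the two dose curves as planned, because that answers the question. Adding a peptide alone can mislead when you are classifying noncognate peptides, since some native inhibitors activate B. subtilis receivers. Those calls need competition against cognate AIP and a native reporter. Here the peptide is the receptor's own cognate signal, an established agonist in both hosts, and only the lot's activity is at issue. The vehicle wells and old lot already show the available response. If the curves match and rise clearly above vehicle, release the lot.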